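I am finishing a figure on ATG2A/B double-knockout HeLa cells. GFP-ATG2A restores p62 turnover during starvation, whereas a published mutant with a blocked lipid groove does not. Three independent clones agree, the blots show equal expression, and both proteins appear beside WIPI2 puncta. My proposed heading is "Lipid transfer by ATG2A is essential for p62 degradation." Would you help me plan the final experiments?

Make membrane tethering your priority. Groove mutants may also bridge membranes poorly, although the evidence is only qualitative and in vitro. Arrival beside WIPI2 does not demonstrate capture of a second membrane, and all three clones would share any such defect.

Search for tethering data on this precise mutant under comparable conditions. Failing that, purify both proteins and measure how well they recruit fluorescent liposomes to membranes on beads. Titrate to below saturation and run a protein-free control.

Then assay transfer with matching lipids, vesicle sizes and partners, including any WIPI4 or anchored LC3B. Label donors with 2% NBD-lipid and 2% rhodamine-lipid, and divide the NBD signal by its post-detergent value. This cannot replace the capture test, since poor bridging lowers transfer too.

Your heading is supported if tethering survives while transfer is lost. If tethering is reduced or unmeasured, use "ATG2A groove residues are required for p62 degradation," and explain that the contributions of transfer and tethering remain unresolved.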